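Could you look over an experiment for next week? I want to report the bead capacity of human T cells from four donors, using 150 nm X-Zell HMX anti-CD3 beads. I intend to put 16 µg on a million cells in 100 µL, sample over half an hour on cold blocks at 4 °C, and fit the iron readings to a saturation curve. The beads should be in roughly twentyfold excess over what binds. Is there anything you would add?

Add more rounds. Despite that excess and an excellent fit, your curve can flatten at only a third to a half of the attainable load.

After the first half hour, pellet, resuspend and give 48 µg of beads, then 16 µg per round thereafter. Run each for 30 minutes at 4 °C in 100 µL of PBS with 5% BSA, mixing every 10 minutes. Carry CD3-negative cells throughout and subtract their iron. I can't say this beats one incubation with the same overall beads and time. Report each donor's load once it stops climbing, possibly by round three.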